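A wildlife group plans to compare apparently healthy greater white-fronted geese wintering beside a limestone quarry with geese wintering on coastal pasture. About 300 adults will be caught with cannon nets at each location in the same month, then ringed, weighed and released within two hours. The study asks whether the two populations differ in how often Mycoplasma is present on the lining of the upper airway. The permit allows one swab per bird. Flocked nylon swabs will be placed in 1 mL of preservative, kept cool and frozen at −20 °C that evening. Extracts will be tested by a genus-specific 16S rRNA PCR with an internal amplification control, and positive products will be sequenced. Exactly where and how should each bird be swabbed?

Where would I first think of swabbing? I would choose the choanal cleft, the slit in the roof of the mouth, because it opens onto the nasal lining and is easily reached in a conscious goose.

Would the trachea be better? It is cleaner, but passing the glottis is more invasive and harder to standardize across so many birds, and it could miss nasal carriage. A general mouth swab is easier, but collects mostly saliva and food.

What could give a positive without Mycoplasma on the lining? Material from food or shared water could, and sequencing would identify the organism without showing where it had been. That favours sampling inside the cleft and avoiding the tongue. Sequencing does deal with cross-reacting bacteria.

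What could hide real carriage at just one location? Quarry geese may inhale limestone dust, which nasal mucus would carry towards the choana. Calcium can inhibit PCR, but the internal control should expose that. Does anything stated call for more than that? Nothing suggests that these birds have clogged airways, extraction should remove most mineral material, and an inhibited reaction will not be counted as negative. Species, age class, month and storage are matched, so I see no reason to add assays.

Would another site find more carriers? The cloaca might, but a positive there would not tell me whether Mycoplasma is on the airway lining. Even if airway positives prove scarce, they are what this study sets out to count, so the single swab belongs in the cleft.

I would have an assistant hold the goose with its wings folded and gently open the bill. I would pass a fine flocked swab clear of the tongue and any food, insert the tip a few millimetres into the choanal cleft, and rotate it gently five times against the lining while drawing it along the slit. It then goes straight into the 1 mL of preservative, to be cooled and frozen as planned.

With identical technique at both locations, I am fairly confident of a fair comparison, although one swab will miss some light carriers.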